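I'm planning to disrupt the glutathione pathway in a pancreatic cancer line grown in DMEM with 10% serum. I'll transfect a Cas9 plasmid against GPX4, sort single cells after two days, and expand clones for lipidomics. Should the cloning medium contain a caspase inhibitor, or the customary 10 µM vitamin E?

Best answer. You're picking a protectant from a gene's place in a pathway, which goes wrong when the cells die by a different route from the one expected.

That can happen when glutathione synthesis is lost. GCLC knockouts can die largely by apoptosis, perhaps because GPX4 keeps working, and glutathione ethyl ester may not replenish them. They can need fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, with glutathione alone giving brief growth but almost no colonies. Results are mixed across labs, so people deleting GCLC should check their own line.

Your cells keep GCLC and lose the enzyme that removes lipid peroxides. They do die by ferroptosis, so the customary protection fits. Put 10 µM vitamin E in the collection wells, maintain it through expansion, and confirm the clones by sequencing and immunoblotting.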